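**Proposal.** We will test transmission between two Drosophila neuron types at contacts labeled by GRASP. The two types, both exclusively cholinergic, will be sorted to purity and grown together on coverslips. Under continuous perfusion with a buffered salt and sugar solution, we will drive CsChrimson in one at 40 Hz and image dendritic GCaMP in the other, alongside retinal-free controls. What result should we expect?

**Review.** Inferring a connection from the receiving cell's net response can mislead when other inputs push the opposite way. In a living fly, inhibition can erase the whole calcium signal, which is why silent contacts are retested in picrotoxin and CGP54626. That masking, however, requires a source of inhibitory transmitter. These coverslips carry only two cholinergic populations, and the perfusate supplies neither GABA nor glutamate, so the blockers would have no such input to remove.

If the contacts transmit strongly enough for GCaMP to report, expect a dendritic rise timed to each train and absent without retinal. A flat trace would direct attention to expression, synaptic maturity or detection limits. Run the experiment in the plain solution as proposed, and compare the integrated responses with those of the controls.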